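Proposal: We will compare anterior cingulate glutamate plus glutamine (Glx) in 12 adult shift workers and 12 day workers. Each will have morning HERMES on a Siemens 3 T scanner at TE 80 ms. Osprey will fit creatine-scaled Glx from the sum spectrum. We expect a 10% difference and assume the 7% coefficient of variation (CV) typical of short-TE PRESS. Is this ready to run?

Review: The precision is borrowed from a method in which the target signal is stronger. A faded signal among overlapping ones can gain scatter despite thorough averaging, probably because fitting cannot separate them cleanly. Here that signal is long-TE Glx, and the extra scatter could hide a real effect of shift work.

Sum-spectrum Glx can have a CV of 19–25% here, against 10–17% from the GABA difference spectrum, and can depend on linewidth. Using 16 × (CV/10)², the sum would need roughly 60–100 people per group. Neither estimate reliably preserves PRESS rankings, so rescaling won't help.

Before starting, add short-TE PRESS in the same voxel and make it primary. Other labs' results are mixed, so calculate each measure's CV and linewidth correlation before unblinding, and confirm that 12 per group suffices.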